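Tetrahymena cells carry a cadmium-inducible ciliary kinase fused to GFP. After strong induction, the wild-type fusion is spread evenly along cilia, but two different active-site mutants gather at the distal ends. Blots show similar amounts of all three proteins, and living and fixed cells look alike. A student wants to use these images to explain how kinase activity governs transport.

**Do two agreeing mutants establish a transport defect?**

No. Both carry GFP, which can create a pattern seen only in mutants.

**Why is wild-type GFP an insufficient control?**

Equal cellular amounts can hide unequal local concentrations. Only the mutants may become crowded enough for weak GFP self-association to retain them.

**What should the student do first?**

Retag wild type and mutants with an unrelated monomer, such as mCherry, changing nothing else. Check that wild type still functions, then compare both sets at similar expression. Interpret only accumulation that appears with both tags.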